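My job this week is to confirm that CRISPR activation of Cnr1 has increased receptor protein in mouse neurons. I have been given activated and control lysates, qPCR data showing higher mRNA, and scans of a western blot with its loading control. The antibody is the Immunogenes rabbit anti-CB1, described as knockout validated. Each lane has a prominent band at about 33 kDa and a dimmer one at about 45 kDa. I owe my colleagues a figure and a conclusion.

Normally I would quantify the strongest band or add the two together, but both choices assume that everything lost in a knockout also increases with expression. That does not follow. Here I should expect the dim 45 kDa band to become two to five times stronger and the prominent one to hold steady. Even a fourfold rise in a band carrying a tenth of the signal would lift the total by only 30%.

I will therefore write down 45 kDa as my main outcome before doing any densitometry. Next I need serial dilutions, because saturation could also make the lower band look constant. The two bands may need different exposures.

For every lane, I will calculate band signal over loading signal and divide that by the control mean for the matching band. The figure gets two plots, labeled by mass. I have no grounds to call the lower band nonspecific or immature.

The evidence for this selectivity is limited, and findings elsewhere are mixed. Before concluding, I want to see it in independent samples, backed by another antibody or a functional assay.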